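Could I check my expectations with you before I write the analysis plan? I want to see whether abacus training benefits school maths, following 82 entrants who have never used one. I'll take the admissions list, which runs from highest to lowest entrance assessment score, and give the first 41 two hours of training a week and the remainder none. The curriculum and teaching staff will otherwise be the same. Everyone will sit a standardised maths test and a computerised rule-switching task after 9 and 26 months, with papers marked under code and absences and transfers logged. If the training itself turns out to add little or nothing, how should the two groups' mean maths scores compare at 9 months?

If training does nothing, the groups should differ at 9 months by about as much as they would have anyway, so the first question is whether they start out alike. With random allocation, I'd expect only a small chance imbalance. But your list is ranked, so the first 41 are the top half of the intake, and every trained child will have scored at least as well as every control.

How much would that matter? If entrance scores are roughly normal, the means of the two halves lie about 1.6 standard deviations apart. Some of that is luck on the day and will disappear through regression to the mean, but entrance assessments usually predict later maths fairly well. Assuming a correlation of roughly 0.5 to 0.7, a gap of about 0.8 to 1.1 standard deviations would remain. The standard error of a difference between groups of 41 is only about 0.2, so it would very probably be significant, and a few uneven transfers would hardly erase it.

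Shared teachers and coded marking can't remove a difference that was there at the start. The rule-switching task may inherit some of it too, and it could easily persist to 26 months. Adjusting for entrance score would depend heavily on the model because the groups don't overlap, while a regression discontinuity analysis would be imprecise with 82 children.

I'd therefore change the allocation. Take successive pairs down the list, randomly assign one of each pair to training, and give everyone a baseline maths test. Ineffective training would then produce approximately equal means.

As the plan stands, though, expect the trained group to score clearly higher at 9 months, by very roughly one standard deviation, even if the abacus adds nothing.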